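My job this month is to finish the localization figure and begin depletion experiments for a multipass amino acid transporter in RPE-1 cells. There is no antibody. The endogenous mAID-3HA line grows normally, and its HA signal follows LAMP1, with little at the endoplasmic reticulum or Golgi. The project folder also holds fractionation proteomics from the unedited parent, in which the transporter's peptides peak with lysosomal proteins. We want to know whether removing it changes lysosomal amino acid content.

Can I label this figure "lysosomal"? I would hesitate if the fusion were my only evidence. A degron can leave much of a membrane protein in early secretory compartments while the cells look healthy, and in that position I would build a separate small-epitope knock-in to assign the organelle.

Here, though, the proteomics came from unedited cells, so no tag could have influenced it. It puts the native transporter in lysosomes, and the fusion is in lysosomes too, with no appreciable backlog along the way. The existing line is enough.

I will finish the figure with the LAMP1 co-stain and show the fractionation profile next to it. Then I will blot an auxin time course, choose the earliest point at which the protein is gone, and isolate lysosomes for amino acid measurements. Untreated tagged cells and parental cells with and without auxin will let me separate depletion from effects of the edit or the compound. If amino acid levels shift, I will check that a degron-free copy restores them.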